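When a score responds to an incidental trait, samples can stand out for that trait alone. Legume protein gels are compressed to judge their networks, but heat enlarges air bubbles trapped in thick mixtures, while pressure shrinks them. Pressure-set gels can therefore seem better bonded, probably just by having smaller voids.

Likewise, bacterial material in the colon wall is scored as gut leakage. Yet healthy African green monkeys, with intact linings, stain like some chronically infected macaques, possibly because their immune cells retain the material locally.

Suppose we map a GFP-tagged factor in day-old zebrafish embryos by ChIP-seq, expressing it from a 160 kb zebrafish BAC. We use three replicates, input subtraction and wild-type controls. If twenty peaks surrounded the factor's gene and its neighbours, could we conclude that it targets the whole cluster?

One region has more starting material than the rest, and a difference score grows with material. The BAC's reads align to its source, so extra copies could pass for binding, as retention may pass for leakage, making bystander genes into targets.

In flies, suspect peaks can crowd a BAC's source interval despite both controls, probably for this reason. In zebrafish this remains a suspicion, so compare the interval's peak count with equally long flanking windows. Withhold the conclusion and exclude the whole interval by default. Derive the motif from the remaining peaks, and restore individual calls only on independent evidence, such as a strong match near a distinct summit.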